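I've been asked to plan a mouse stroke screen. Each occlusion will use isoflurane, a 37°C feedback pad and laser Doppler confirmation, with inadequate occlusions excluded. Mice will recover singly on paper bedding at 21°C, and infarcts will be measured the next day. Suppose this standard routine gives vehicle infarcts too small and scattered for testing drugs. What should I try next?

Most people would blame filament placement, but the Doppler criterion already screens out poor occlusions.

What catches my eye is the handover. A machine regulates something that affects the outcome, and then the job passes abruptly to a system that may not be ready for it. Until that system recovers, the surroundings decide where the variable goes, and individuals may drift by different amounts.

My machine is the pad, and my surroundings are a cage sixteen degrees below body temperature. Cooling protects the brain, so uneven chilling could both shrink and scatter the infarcts. If I simply lengthened the occlusion, I might make the animals sicker and leave the source of the scatter untouched.

Rats kept at 37°C throughout isoflurane surgery can still reach about 34.5°C around 45 minutes after waking in such a room, with no test drug at all. Their thermoregulation probably lags behind clearance of the gas. Nor can stroke fever be assumed to make up the loss. In mice this is my suspicion, and I can't borrow the rat's depth or timing.

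So I'd first pilot shams and stroke mice with implanted loggers, sampling every five minutes for 24 hours, and record the air beside the cages. I'd compare the existing routine with six hours of recovery half over a 37°C mat, looking at each mouse's minimum and time below 36°C. If I'm right, warming should reduce the dip and give larger, steadier infarcts. If mice cool once the mat is off, I'll extend it.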